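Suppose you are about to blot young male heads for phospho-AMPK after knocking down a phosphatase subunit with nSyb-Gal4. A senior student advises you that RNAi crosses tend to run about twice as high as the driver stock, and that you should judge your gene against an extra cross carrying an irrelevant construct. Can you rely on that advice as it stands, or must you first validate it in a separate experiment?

You can adopt the advice without a pilot. In this preparation, driving a hairpin raises phospho-AMPK roughly two- to threefold even when it has nothing to silence, and a driven non-targeting hairpin exposes that rise. You do have to measure the control each time, because the size varies too much to assume a factor of two.

1. Cross nSyb-Gal4 to a hairpin with no fly target, matching backgrounds where possible. Driver-only and undriven flies cannot substitute, since they express no hairpin.
2. Drive two or three hairpins against unrelated genes. These indicate the spread between lines, though some may have effects of their own.
3. Keep your driver-only and undriven groups, because they still detect effects of the driver or insertion alone.
4. Blot all groups together and normalize to tubulin, so that the knockdown can be compared directly with the non-targeting line.
5. Record a rise within the control spread as inconclusive, because a modest real effect could be hidden there. Attribute the rise to the phosphatase subunit only when it is clearly above the driven controls.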